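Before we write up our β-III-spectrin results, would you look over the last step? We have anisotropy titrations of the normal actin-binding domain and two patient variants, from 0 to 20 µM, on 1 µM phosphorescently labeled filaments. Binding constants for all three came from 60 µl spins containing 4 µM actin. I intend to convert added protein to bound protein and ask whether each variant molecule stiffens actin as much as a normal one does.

Add one experiment before that conversion. Repeat the spins in 240 µl at 1 µM actin, covering 0–20 µM and reproducing your anisotropy buffer, temperature, label and any phalloidin. Read bound protein per protomer from those pellets, and plot restriction against it.

Include all three domains, since one can follow its old constants while another departs from them, however carefully you handle depletion. A variant binding half as much as expected would falsely seem half as potent per molecule. Such discrepancies are sparsely documented, so compare measured and predicted binding for each.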